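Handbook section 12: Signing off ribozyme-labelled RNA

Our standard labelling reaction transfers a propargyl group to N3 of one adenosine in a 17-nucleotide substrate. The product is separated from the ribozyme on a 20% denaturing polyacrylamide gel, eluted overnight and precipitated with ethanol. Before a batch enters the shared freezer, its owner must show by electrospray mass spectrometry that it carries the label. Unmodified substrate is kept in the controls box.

1. Measure fresh crude product against the control, expecting +38.02 Da, because the ring is still intact.
2. After the gel, expect +28.03 Da. The ring opens (+56.03) and then deformylates, so simple addition misleads. This route is inferred, so inspect all three positions.
3. Confirm by biotin azide click and gel shift, because the resulting aminoimidazole retains its alkyne.
4. In digests, follow m/z 296.13, because detection at 260 nm can miss it.
5. With methyl or allyl donors, accept mixed forms, because their conversion is only partial.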